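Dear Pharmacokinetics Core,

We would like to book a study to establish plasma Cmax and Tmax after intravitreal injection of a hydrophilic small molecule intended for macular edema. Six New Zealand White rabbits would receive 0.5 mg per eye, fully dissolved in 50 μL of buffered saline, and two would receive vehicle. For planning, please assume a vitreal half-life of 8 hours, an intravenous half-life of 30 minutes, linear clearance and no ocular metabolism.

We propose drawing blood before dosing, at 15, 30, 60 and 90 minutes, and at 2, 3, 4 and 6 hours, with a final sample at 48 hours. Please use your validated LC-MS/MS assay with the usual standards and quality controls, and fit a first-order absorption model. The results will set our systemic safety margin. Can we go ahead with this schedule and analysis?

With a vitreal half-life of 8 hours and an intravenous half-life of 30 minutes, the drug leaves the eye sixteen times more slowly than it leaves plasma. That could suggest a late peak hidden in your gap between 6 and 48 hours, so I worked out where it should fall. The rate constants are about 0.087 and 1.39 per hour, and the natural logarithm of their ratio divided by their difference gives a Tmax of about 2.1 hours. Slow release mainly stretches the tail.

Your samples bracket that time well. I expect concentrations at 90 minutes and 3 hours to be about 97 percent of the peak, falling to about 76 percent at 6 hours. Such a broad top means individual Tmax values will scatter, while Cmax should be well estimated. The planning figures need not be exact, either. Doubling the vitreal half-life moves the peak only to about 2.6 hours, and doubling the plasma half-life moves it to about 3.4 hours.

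However, changing those numbers never tests the assumption that the vitreous empties straight into plasma. Where is the drug in between? Full dissolution excludes a slowly dissolving depot, but the dose still has to cross other parts of the eye, at a rate you have not measured. An intermediate step with a half-life of 4 hours would put the peak near 9 hours, and one of 16 hours would put it near 17. Your schedule would miss either, while a first-order fit could still return a plausible answer. Some drugs do peak early and results vary between laboratories, so the timing has to be measured for yours.

I would go ahead only with added draws at 8, 12, 18, 24 and 36 hours, retaining early coverage but dropping the 15 and 90 minute samples to limit blood loss. Report observed Cmax and Tmax for each rabbit. For the analysis, fix the vitreal and systemic rates, estimate a transit rate from the plasma data, and check whether that describes the curve better than direct transfer.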